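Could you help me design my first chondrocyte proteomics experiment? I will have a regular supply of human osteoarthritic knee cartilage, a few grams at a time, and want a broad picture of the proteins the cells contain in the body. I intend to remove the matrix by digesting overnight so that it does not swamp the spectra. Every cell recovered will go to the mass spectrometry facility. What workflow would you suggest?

The step that matters most is fixing the cartilage before any enzyme touches it. Chondrocytes left alive respond to the digest, so their proteome blends joint biology with the effects of isolation. HMOX1, a stress protein, finishes on the order of a hundred times higher than in cells fixed first.

1. Reserve some undigested cartilage from every donor.
2. Immerse 1.5 g of fragments in 0.1% paraformaldehyde for 2 hours at 4°C, then wash with PBS. Fixation this mild still lets the cells out.
3. Digest at 37°C in high-glucose DMEM containing 10% fetal bovine serum, first with 0.1% pronase for 1 hour, then with 0.1% type I collagenase overnight with agitation.
4. Wash the cells, lyse them in 5% SDS buffer, and submit them for LC-MS/MS. You can expect approximately 7,000 proteins.

It is possible, though not demonstrated, that fixed cells shed some protein while digesting. Present your abundances as approximations rather than native copy numbers, and check the proteins behind your main conclusions in the reserved cartilage.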